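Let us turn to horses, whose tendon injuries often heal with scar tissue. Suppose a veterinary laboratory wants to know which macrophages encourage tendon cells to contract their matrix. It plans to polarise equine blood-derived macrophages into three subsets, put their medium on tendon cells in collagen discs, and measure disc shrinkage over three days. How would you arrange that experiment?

Most of you would polarise, rinse and then collect, to keep the stimuli off the tendon cells. Think about what you have just poured away. With human skin fibroblasts and macrophages from one cell line, it is the first 24 hours of medium that tells the subsets apart. The following day's medium still reduces compaction, but without clear differences among them. That doesn't settle anything for horses, though it tells us where to look.

So keep both days. Why not simply use the first? Because it contains the stimuli, and LPS plus IFN-γ can move a gel's compaction unaided. You need each stimulus mixture incubated for a day without macrophages, plus plain medium, all with matching serum.

Now read the discs. If day two separates the subsets, carry on with day two. If only day one does, and the stimuli cannot imitate it, measure what the cells released and try those factors without stimuli. Our veterinary laboratory should therefore begin with both harvests and their controls on the same plate.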